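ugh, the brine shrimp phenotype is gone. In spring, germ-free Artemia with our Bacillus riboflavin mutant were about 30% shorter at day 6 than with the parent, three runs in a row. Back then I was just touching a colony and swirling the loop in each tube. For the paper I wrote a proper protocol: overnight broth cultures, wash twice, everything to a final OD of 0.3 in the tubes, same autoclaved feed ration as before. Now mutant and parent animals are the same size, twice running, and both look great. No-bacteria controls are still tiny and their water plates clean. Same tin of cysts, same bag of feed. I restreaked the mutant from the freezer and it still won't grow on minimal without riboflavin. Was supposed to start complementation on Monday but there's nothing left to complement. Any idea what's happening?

Your new protocol is probably feeding them riboflavin. OD 0.3 is likely far more bacteria than a colony touch, and broth-grown mutant cells hold riboflavin that washing won't remove.

1. Run both strains by the old loop method alongside OD 0.3, 0.03, 0.003 and 0.0003, plating for CFU. If the gap returns at low doses, write that dose into the protocol.
2. If only the loop works, pregrowth is the likely difference. Use spring's agar and resuspend colonies to a fixed low OD.
3. If neither works, plate day 6 mutant tube water on minimal without riboflavin to check for revertants or parent contamination.

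Include a low-dose mutant plus riboflavin group, shielded from light, to confirm rescue. You can still start building the complemented strain on Monday.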